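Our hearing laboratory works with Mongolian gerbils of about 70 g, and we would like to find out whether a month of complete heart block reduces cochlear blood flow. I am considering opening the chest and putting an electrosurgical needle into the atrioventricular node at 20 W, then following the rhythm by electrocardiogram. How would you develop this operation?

Settle the electrode first. In 200 g male Sprague-Dawley rats, needles embedded at that power often stick and cause lethal bleeding, although labs' results vary. Resting a polished, blunt 0.8 mm tip on the surface, off the aorta, gives most of those rats lasting block.

Neither finding is established in gerbils, but similar sticking would kill animals during surgery. Try both electrodes on fresh gerbil cadaver hearts, examining adhesion, tearing and aortic clearance. If space is tight, try a narrower tip, which might ablate too little. Take an electrode that releases cleanly into a small approved pilot, and keep it if bleeding deaths are rare and block lasts four weeks.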